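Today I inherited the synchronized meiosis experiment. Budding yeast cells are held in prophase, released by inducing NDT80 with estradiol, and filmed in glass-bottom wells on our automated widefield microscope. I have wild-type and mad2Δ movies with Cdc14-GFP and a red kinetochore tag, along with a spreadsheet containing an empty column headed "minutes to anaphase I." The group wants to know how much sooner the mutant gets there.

Synchronizing gives me no reason to trust Cdc14 here. Unlike mad3Δ, both mad2Δ and mad1Δ often let it out ahead of kinetochore splitting, which would make my anaphase calls too early. I will refilm with Rec8-GFP instead and call anaphase when most of that signal begins its sudden, lasting drop.

I also need two more columns. One will cover kinetochore reclustering until splitting, which I expect to lengthen in the mutant. The other will cover splitting until Rec8 loss, which should shrink. The total alone would blur both changes.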